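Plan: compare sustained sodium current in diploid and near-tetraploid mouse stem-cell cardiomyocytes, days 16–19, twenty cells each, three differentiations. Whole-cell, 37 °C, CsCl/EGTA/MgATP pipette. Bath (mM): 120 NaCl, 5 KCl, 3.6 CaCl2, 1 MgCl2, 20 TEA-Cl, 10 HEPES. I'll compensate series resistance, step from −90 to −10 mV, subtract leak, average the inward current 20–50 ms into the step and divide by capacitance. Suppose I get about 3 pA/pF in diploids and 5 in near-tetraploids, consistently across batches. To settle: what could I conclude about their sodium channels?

Let's imagine the difference replicates perfectly, yet the sodium channels turn out to be identical. What did we miss? Leak subtraction removes linear current, caesium and TEA suppress potassium currents, and dividing by capacitance corrects for size. None of these identifies the ion flowing inward.

Our bath contains 3.6 mM calcium and no calcium channel blocker. Stepping to −10 mV strongly activates L-type channels, which remain substantially open at 20–50 ms, while EGTA slows their inactivation and MgATP helps sustain them. We would roughly expect several pA/pF of calcium current there, whereas late sodium current is usually a few tenths to about one. Calcium could therefore supply most of the signal and the whole 2 pA/pF difference.

So we can conclude that near-tetraploid cells have a greater sustained inward current density, most likely largely L-type, but nothing specific about their sodium channels. To test those, we should add about 10 µM nifedipine and measure the current removed by about 30 µM tetrodotoxin in the same cell, since cardiac sodium channels are relatively resistant. Only a difference in that subtracted current would support greater sustained sodium current.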